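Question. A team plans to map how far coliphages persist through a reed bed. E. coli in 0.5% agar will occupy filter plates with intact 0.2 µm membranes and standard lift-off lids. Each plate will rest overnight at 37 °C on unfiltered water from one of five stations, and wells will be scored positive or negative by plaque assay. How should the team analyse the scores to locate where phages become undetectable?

Model answer. The obvious worry is that bacteria in unfiltered water will overrun the host, but the intact 0.2 µm membranes hold them back.

A less visible weakness is that each detector is a small wet compartment, vented above and porous below. Such compartments may lose water faster than an adjoining reservoir returns it. If that disables the detector, its failure looks exactly like absence of the target.

Here the detectors are agar wells beneath lift-off lids. Wells covered this way shrink, probably through evaporation, drainage or both, and soft agar can then give no phage from a positive sample. The apparent limit of persistence would move upstream, crediting the reed bed with removal that it hadn't achieved. No analysis of the scores alone could expose this.

The team can report the fraction of positive wells at each station, using separate water samples as replicates, but only after changing the cover. Every well must be sealed with adhesive PCR film, which permits enrichment because neither wicking nor ventilation is needed. They should press it onto all rims without stressing the membranes, and incubate in lidded trays wrapped with Parafilm. A control reservoir with a known coliphage at 10^6 PFU/mL should give seeded wells a much higher titre than its own. Any negative well that has lost volume should be scored as invalid and repeated with a sound seal.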